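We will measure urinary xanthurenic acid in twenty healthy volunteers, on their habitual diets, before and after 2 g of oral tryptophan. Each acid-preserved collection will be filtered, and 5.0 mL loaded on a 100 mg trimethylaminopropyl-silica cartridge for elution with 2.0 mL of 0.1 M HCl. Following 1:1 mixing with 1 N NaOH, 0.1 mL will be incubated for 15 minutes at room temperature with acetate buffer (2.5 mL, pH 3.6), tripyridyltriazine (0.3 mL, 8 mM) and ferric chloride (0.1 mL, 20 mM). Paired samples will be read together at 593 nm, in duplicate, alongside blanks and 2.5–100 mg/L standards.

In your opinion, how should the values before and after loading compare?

Within hours of the dose, much of the absorbed tryptophan enters the hepatic kynurenine pathway. Most of the resulting 3-hydroxykynurenine is cleaved by kynureninase, but some is transaminated to xanthurenic acid. More therefore reaches the urine even when vitamin B6 status is normal.

The molecule waits in acidified urine with little change. On the cartridge, its unusually acidic carboxyl group and aromatic rings favour retention, until 0.1 M HCl protonates and displaces it. Mixing with NaOH leaves it in roughly 0.45 M base, where a prolonged wait in air and light could oxidise it, but a brief transfer should not matter. The aliquot carries about 45 µmol of hydroxide into roughly 750 µmol of acetate buffer, assuming the usual 0.3 M, so the pH rises only to about 3.9. The molecule thus arrives with its 8-hydroxyl group intact and spends 15 minutes reducing iron to give the blue complex.

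The main concern is what travels with it, since urate, ascorbate and phenolic acids also reduce iron. In acidified urine these are largely uncharged and should mostly pass through the exchanger, and a rinse before elution removes those left in the trapped liquid. Any surviving ascorbate also degrades quickly in aerated alkali. Residual reductants could inflate the low baseline and compress the apparent fold increase. To erase the difference, however, they would have to fall systematically after loading by as much as xanthurenic acid rises, which is unlikely in the same people on unchanged diets. Other reducing tryptophan metabolites would, if carried over, add to the rise.

Values should therefore be clearly higher after loading in most or all volunteers. As a rough estimate, excretion should rise from a few milligrams per day by twofold to severalfold, well short of the response in B6 deficiency. The comparison is best made as amounts excreted over matched collection periods.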